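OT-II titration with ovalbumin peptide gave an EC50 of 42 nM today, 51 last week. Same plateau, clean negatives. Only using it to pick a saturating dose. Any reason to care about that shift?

No. A 1.2-fold shift is well within normal variation for a T cell assay, especially with the same plateau and clean negatives.

I'd use 5 µM, about 100 times your EC50, provided that sits on the measured plateau in both runs. If 1 µM is already on the flat part, that's fine too and saves peptide. There's no need to repeat the titration.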